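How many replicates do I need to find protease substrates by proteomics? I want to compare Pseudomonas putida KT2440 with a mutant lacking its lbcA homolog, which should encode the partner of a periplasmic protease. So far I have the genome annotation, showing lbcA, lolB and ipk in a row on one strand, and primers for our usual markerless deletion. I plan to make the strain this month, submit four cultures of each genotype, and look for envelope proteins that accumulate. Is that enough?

A gene's coding region can also carry promoters or transcript-stabilizing sequences that its downstream neighbors need. Your neighbors, lolB and ipk, are essential, so even a perfect in-frame deletion may leave you with no strain to submit. Four cultures is a reasonable start, but change the allele first.

In P. aeruginosa, lbcA resists in-frame deletion yet can be replaced by the gentamicin cassette aacC1, only in the operon's direction. Start with that design.

1. Clone aacC1 between your arms, pointing toward lolB, with its own promoter and no terminator.
2. Preserve the lolB ribosome-binding site and start codon, including any overlap with lbcA.
3. Counterselect with gentamicin present, then confirm by PCR that the vector and intact lbcA are gone.
4. Leave the cassette in permanently, since its promoter may be sustaining the neighbors.

That explanation is untested, and applying it to P. putida is an inference, so compare lolB and ipk transcripts with wild type. Altered LolB could itself shift envelope proteins. Add a strain carrying lbcA alone in trans, and shortlist only proteins whose accumulation it reverses.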